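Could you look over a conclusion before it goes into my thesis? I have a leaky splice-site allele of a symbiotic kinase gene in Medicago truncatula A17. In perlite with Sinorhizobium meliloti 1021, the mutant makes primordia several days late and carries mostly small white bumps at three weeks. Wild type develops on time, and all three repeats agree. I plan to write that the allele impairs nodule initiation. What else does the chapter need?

First, repeat the time course with S. medicae WSM419 alongside 1021, giving both genotypes equal doses. A17 is less well served by 1021, and a leaky mutant can stall early with it yet get much further with WSM419. Your punctual controls do not exclude this, and your repeats all used the same partner.

Tally primordia, white nodules and pink nodules near days 4, 10 and 18. Measure the gap from wild type under each strain and test whether the gaps differ. Inspect curling and infection threads around day 3 using marked bacteria.

Then look for anything the delay concealed. Measure acetylene reduction and the pink fraction at three weeks, section pink WSM419 nodules at four, and weigh dry shoots at eight.

If initiation lags with both partners, your claim holds for your conditions. If WSM419 removes the lag, call it strain-dependent and describe whichever defects remain. This behavior has not been widely tested across alleles, so either outcome is possible. Until then, write "initiation was delayed with 1021, a suboptimal partner."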